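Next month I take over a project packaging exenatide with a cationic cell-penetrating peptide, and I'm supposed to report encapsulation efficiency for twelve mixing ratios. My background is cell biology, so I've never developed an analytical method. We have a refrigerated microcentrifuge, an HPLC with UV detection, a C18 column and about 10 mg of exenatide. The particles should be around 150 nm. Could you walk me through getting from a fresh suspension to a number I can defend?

I would spin down the particles, measure free exenatide by HPLC, and check against the dissolved pellet. Encapsulation efficiency is 100 × (total minus free)/total.

Start with 20 to 60% acetonitrile in water over 20 minutes, with 0.1% TFA in both solvents, at 1 mL/min for a 4.6 mm column. Inject 20 µL and detect at 214 nm. Run each peptide alone to confirm separation, then six standards from 5 to 200 µg/mL, corrected for peptide content.

Follow the top standard with a blank, since acidic peptides like exenatide can carry over, especially without a cationic partner. If carryover survives stronger washing, your cell-penetrating peptide may suppress it. Try adding 75 µg/mL to all standards and samples, only after spinning, so binding is unchanged. Confirm that vials stay clear, a spiked blank shows no carryover, and more spike doesn't change exenatide's area.

Prepare three independent 200 µL batches per ratio at 0.2 mg/mL exenatide, using about 1.5 mg altogether. Use low-binding tubes. Reserve an aliquot for the total, spin the rest at about 20,000 g for 45 minutes at 4 °C, and sample the upper supernatant. Dissolve pellets and totals in 50% acetonitrile with 0.1% TFA, then dilute to starting conditions. Pellet plus supernatant should give 90 to 110% of the total, which should match your input.

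Pilot the extreme and middle ratios first. Compare 30, 45 and 90 minute spins, because unpelleted particles count as free peptide. Also spin exenatide alone, since precipitation, especially near pH 5, mimics encapsulation. If supernatant readings keep falling, borrow an ultracentrifuge or use 100 kDa centrifugal filters, after confirming that free exenatide passes through.

Report the mean, standard deviation and recovery for each ratio.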